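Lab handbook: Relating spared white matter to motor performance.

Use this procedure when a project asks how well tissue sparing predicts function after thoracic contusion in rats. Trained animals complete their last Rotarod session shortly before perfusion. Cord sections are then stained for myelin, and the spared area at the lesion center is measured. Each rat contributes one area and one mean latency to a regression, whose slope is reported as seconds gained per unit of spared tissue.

1. Fix these rules before testing, because well-recovered rats may refuse the rod, and their zeros would distort the slope.
2. Record, blinded and separately from latency, whether each rat grasps with its forepaws and tries. Thoracic lesions spare that ability.
3. Average all attempts, including 0 s failures, since these reflect real impairment.
4. After two rested retries without an attempt, code refusal and leave latency blank.
5. Report refusals and refit with them as zeros, because refusal may track damage.
6. Have a second blinded rater check videos, since this criterion is unvalidated.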